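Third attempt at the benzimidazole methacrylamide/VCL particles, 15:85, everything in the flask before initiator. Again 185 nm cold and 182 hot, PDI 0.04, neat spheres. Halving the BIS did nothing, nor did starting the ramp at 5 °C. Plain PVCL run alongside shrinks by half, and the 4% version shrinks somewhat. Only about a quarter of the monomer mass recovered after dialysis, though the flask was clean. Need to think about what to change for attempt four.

My best bet is that these particles are mostly benzimidazole polymer with very little VCL, so attempt four should feed the methacrylamide late and slowly. It's likely consumed well ahead of VCL, nucleating neat, hard particles that never gain a VCL shell, possibly because rings near the backbone make the chains too hydrophobic. At 15 mol% it's also roughly a fifth to a quarter of the monomer mass, suspiciously close to my recovery. With a clean flask, the VCL presumably left during dialysis as monomer or short chains.

First I'll run IR on the dried product against plain PVCL and the 4% batch, plus NMR in deuterated DMSO if it swells. NMR of any saved crude would show whether the VCL went unreacted.

If VCL is scarce, I'll start with it and most of the BIS in the flask, initiate, and at first haze (around three minutes) feed the comonomer and remaining BIS over about an hour, using minimal ethanol if needed. I'll aim for 8 to 10% before returning to 15, and take timed aliquots for conversion. The product may still be richer in comonomer than the feed, so I'll remeasure composition. If VCL still stalls, I'll check the pH, since it hydrolyses in acid, and try an azo initiator buffered near neutral. If enrichment persists, I'll try a methacrylate with a longer spacer to the benzimidazole.

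If the composition is actually near the feed, 15% is probably just too hydrophobic and hydrogen bonded to swell. Swelling at pH 3 would fit either explanation, so composition has to decide. Then I'd settle for 4 to 8%, or graft the benzimidazole onto preformed microgels carrying reactive groups.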